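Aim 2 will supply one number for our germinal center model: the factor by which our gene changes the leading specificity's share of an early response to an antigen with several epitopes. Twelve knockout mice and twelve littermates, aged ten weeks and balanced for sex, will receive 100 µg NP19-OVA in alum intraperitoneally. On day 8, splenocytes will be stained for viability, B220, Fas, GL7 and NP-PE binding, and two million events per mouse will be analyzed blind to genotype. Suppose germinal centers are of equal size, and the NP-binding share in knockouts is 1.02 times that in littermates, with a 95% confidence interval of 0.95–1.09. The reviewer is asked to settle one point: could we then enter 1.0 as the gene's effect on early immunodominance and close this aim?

An interval of 0.95–1.09 is tight, so I can't dismiss this as an underpowered null. Littermates, sex balance and blinding deal with the obvious biases, two million events should provide plenty of germinal center cells, and equal germinal center sizes remove the worry that a stable share hides a collapsed response. Day 8 would be too soon for late affinity maturation, but the aim concerns the early response. I believe the gene has little effect on the NP-binding share under these conditions.

Is that the number the model needs? It asks how the gene changes the leader's share when several epitopes compete. NP19-OVA does offer both hapten and carrier epitopes, so there is some competition. But each molecule carries about nineteen NP groups against one copy of each ovalbumin epitope, and conjugation may mask some of those. NP-specific cells therefore get a large built-in advantage in avidity and receptor crosslinking. If the gene affects activation thresholds, antigen capture or competition for T cell help, that advantage could keep NP equally far ahead in both genotypes, even though the gene would shift a closer contest.

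Would an NP share well below 100% reassure me? It would exclude a numerical ceiling, but not saturation of the signals that recruit those cells. More mice wouldn't help either, since they would only sharpen the estimate for the same unusual antigen. I have no evidence that an effect is being masked, but this design could give the same result with or without one.

I'm therefore fairly confident that we should not enter 1.0 as the general effect or close the aim. I'd record 1.02 as specific to NP19-OVA, and obtain the model's number from a day 8 comparison using an unhaptenated protein with several mapped epitopes at equal copy number, read out with epitope-specific probes.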